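Dear colleague,

A hurried reader, seeing a drug response vanish when the kinase BRAF is mutated at its pairing surface, would conclude that the response requires pairing. Yet that mutation also loosens the binding of some inhibitors, probably through a linked change in their pocket. The drug may simply be occupying less of the protein.

Whenever two functions rest on the same structure, disabling one risks charging it with the loss of both. Your thesis plan brought this to mind.

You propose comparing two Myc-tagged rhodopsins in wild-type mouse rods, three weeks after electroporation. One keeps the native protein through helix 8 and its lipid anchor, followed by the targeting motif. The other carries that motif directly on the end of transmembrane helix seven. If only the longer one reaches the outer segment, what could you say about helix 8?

Your shorter construct is the interface mutant, and helix 8 is the thing you mean to test. The equivalent of weakened drug binding is the loss of a lysine at the membrane's edge, which probably moors helix seven. Without it the protein stays in the endoplasmic reticulum, so your comparison would overstate the need for helix 8.

With BRAF one measures the second defect, whereas you can partly repair yours. Add the single native lysine to the flush truncation, with and without the motif, and include the bare truncation too. Export can require both additions, so expect some delivery from lysine plus motif even with helix 8 absent. Use that construct as your baseline when judging what helix 8 and its anchor add.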